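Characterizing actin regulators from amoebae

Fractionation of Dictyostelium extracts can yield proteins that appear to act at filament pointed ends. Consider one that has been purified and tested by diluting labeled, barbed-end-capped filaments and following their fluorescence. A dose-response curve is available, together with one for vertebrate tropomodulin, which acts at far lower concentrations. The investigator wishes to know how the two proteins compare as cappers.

The comparison requires two measurements, because a protein that obstructs incoming monomers need not hold terminal subunits in place. Its midpoint against growth may lie two orders of magnitude or more below its midpoint against shrinkage. An apparently feeble protein can therefore outperform tropomodulin, whose two midpoints happen to be similar.

The decisive experiment is seeded elongation. Seeds containing 0.8 µM F-actin and 8 nM capping protein are incubated with the test protein. Growth is started with 2 µM monomeric actin, 8% pyrene-labeled, in polymerization buffer, and the initial slope is recorded. Doses must run from low nanomolar to micromolar and bracket the midpoint. A series chosen from the dilution curve may show nothing but a plateau.

Shrinkage is measured separately. Actin at 10 µM, 20% labeled, is polymerized with 0.1 µM capping protein, incubated with the test protein, and diluted below about 0.6 µM, the pointed-end critical concentration. A single exponential gives the rate.

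Both assays are also performed with tropomodulin. Rates are expressed relative to the corresponding untreated control and fitted to

r = 1 − A·c/(K + c),

where c is concentration, A is maximal fractional inhibition, and K is the midpoint. Elongation yields an apparent dissociation constant, and shrinkage yields a half-maximal inhibitory concentration. When only the first is low, the protein is a potent growth blocker that protects weakly against loss.

Several controls support this interpretation. Single-filament microscopy should show unaltered barbed-end growth, and sedimentation velocity tests for monomer binding, although sequestration cannot explain strong inhibition at tens of nanomolar. High doses are checked for nucleation, which can mask inhibition. Cooperation is tested by repeating the shrinkage titration with constant, partly inhibitory tropomodulin and looking for a reduced midpoint.

Evidence for widely separated midpoints is confined to one protein family in vitro, and the mechanism is unsettled. Each new protein therefore needs both titrations, and true affinity requires direct binding measurements. Where filament stabilization is the question, shrinkage remains the appropriate measure.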